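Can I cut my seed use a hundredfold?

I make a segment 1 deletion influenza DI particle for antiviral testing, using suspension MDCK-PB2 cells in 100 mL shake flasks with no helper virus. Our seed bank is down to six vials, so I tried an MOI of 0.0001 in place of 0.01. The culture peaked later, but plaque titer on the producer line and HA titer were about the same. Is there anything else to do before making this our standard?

Stay at 0.01 until you have shown that the cheaper batch suppresses virus equally well in a low-dose challenge.

Your two titers cannot establish that. With PB2 coming from the cells, segment 1 is dispensable, and particles without it register in both assays. A very dilute inoculum lets those particles found their own lineages, with little early co-infection to return the missing RNA. You can keep your whole yield and lose more than tenfold in suppression.

Here is how I would decide.

1. Set up flasks at MOIs of 0.1, 0.01, 0.001 and 0.0001. Collect each at its individual plaque maximum, as a shared harvest time would let the early flasks decay.
2. Assay released particles for DI RNA with a junction-spanning RT-qPCR primer, and for essential segments 5 and 8.
3. Calculate DI / [(segment 5 + segment 8) / 2]. A falling value with concordant references points to segment loss. Repeat the measurements, as 40–50% scatter is possible in qPCR and plaque assays.
4. Run RT-PCR on all eight segments to catch fresh deletions. Normal bands do not rule out particles lacking segment 1.
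5. Give equal volumes of each harvest to plain MDCK cells along with your challenge virus at MOI 0.01, and include an untreated challenge. Titrate the output on plain MDCK and divide untreated by treated titer. Avoid HA here, because it detects defective progeny. At challenge MOI 10, good and poor batches can look identical.
6. Adopt the condition with the best suppression, backed by both RNA and plaque titer. Production at 0.1 can be rich in RNA yet less potent. Requalify for a new seed bank or larger vessel.

You may still save seed, because 0.01 has no established advantage over 0.001. The evidence is limited to one construct and cell line, and the segment-free particles are inferred, so let your own flasks settle it.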